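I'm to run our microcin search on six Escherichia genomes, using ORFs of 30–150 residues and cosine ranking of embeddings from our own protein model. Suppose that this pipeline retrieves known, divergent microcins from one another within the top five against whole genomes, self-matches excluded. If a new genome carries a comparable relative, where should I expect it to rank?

I'm picking a few entries from a huge crowd by direction alone. If a score ignores something that distinguishes relatives from strangers, strangers can fill the shortlist. That may be why cosine can miss microcins with mean-pooled ESM-1b when Manhattan or Euclidean distance on unscaled vectors finds them. Labs' results are mixed, so each pipeline needs checking.

For that failure to apply, though, the score must lose real relatives at genome scale. Ours keeps them, with this model, this family and a full-sized background, which is precisely the check required.

So I expect a comparable relative near the top, probably within five places. I'll keep cosine, run the six genomes as planned, and inspect the leading hits for double-glycine-type leaders and nearby exporter genes.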